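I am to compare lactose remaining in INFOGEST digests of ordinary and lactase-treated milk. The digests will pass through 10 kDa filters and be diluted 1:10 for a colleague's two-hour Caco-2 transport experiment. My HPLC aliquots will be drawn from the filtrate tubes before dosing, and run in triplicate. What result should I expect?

Most people would worry about losing analyte on the filter, but lactose is a small, soluble sugar that passes 10 kDa easily.

What catches my eye is a strong mixture meeting cells that must stay intact, since injury can then pose as an effect. Such filtrate at 1:10 can sharply lower Caco-2 resistance despite normal MTT viability, exaggerating absorption. A 3 kDa filtrate generally avoids this, with 1:5 tolerated only for some foods. Reports are mixed, so my colleague should check resistance.

For that injury to distort my answer, though, my measurement would have to depend on the cells. My aliquots never meet them. The monolayers could leak badly without changing either number.

I will run the filtrates as planned against lactose standards, correcting for dilution during digestion. Standard INFOGEST includes no brush-border lactase, so I expect most lactose to remain in ordinary milk, and little in the treated milk.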